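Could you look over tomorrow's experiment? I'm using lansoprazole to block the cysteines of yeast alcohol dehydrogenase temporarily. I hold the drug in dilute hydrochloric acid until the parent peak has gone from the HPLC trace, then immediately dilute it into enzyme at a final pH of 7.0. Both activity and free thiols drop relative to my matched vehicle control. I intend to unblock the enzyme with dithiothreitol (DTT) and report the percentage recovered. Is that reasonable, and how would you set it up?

Yes, use the standard reduction. I would hesitate if you were putting unactivated lansoprazole straight into neutral buffer. Drugs of that class can then form adducts, probably through benzimidazole C2, for which DTT stops further losses without bringing back activity or thiols. Your acid step consumes the parent drug before it reaches the protein, so a disulfide is the expected product even though your final mixture is neutral.

Begin by desalting the blocked enzyme and recording its specific activity and thiol content. Incubate it with fresh 5 mM DTT for 15 minutes, and take the vehicle control through identical handling. If activity is still increasing at that point, let the reduction run longer.

Next, spin out any precipitate and desalt thoroughly, since leftover DTT reacts with Ellman's reagent. Determine the protein concentration again, then repeat both measurements.

Express each activity as a fraction of its corresponding control. The percentage of lost activity recovered is 100 × (fraction after DTT − fraction before DTT)/(1 − fraction before DTT). If the thiols come back along with the activity, you can describe the block as reversible and consistent with disulfide formation.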